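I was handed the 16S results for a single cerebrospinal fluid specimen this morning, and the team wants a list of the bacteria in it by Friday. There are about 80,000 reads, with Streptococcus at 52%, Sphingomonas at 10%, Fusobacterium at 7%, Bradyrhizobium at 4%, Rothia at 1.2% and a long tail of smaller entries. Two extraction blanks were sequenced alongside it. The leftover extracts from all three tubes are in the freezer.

Most people would cross out whatever appears in the blanks and send off the rest. But most reagent contaminants are present at around one copy per PCR or fewer, so each tube draws a different handful. Two blanks will miss many of them. Nor can I lean on plausibility, since mouth and skin bacteria are common contaminants.

I need a reference inside the specimen itself. First I'll split a blank extract into about five PCRs and see whether the same contaminant dominates. Splitting finished product would give me agreement that means nothing.

If that holds, I'll drop clusters under 50 reads, take the top five contaminants from each blank, and find which of them is highest in the fluid. Its share there is C.

Suppose that is Sphingomonas, making C 10%. I accept anything higher, so Streptococcus stays even if a blank has a little. From 0.2 × C to C, here 2% to 10%, I write "likely present", and only for taxa missing from all blanks. Fusobacterium might qualify, but it must keep that label, because sporadic contaminants can occasionally approach C. Below 2%, I omit everything. Rothia goes even if no blank contains it. I may lose some real, scarce organisms that way.

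If there is no dependable reference, I'll measure load by qPCR. A substantial load would let me accept the taxa. With a low one, I'll run replicate PCRs and believe only what repeats and isn't explained by controls.

The five and the 0.2 are starting values with narrow support. I'll scale each blank replicate to its top contaminant, put the cutoff where sporadic taxa start multiplying steeply, and verify it with a diluted, staggered mock community, repeating this when lots change.

My report should also say that I cannot resolve genuine Sphingomonas, recognize contamination during collection, or exclude transfer between tubes.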